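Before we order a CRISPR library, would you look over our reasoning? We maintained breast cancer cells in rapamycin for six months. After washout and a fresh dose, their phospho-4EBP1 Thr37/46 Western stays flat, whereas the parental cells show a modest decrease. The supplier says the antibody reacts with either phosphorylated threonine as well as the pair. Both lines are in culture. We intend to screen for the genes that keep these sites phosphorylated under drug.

Your two lines could be responding identically. This antibody reports a weighted average:

Band fold change ≈ f × single-form fold change + (1 − f) × double-form fold change.

Here f is the singly phosphorylated share of starting signal. Hypothetically, if the single form doubled and the double form halved, the band would be flat at f = 1/3 but fall by 35% at f = 0.1. Experimental support for such masking is slender, so test it before buying the library.

1. Plan a digest that yields both threonines on one antibody-reactive peptide. Predict complete and missed-cleavage masses, with each phosphate contributing 79.97 Da.
2. Prepare a SILAC pair for each line, using light medium for vehicle and Lys8/Arg10 for rapamycin. Pool each pair 1:1 by protein.
3. Denature 100–200 µg of each pool, reduce, alkylate, digest and pass through C18.
4. Crosslink your Western antibody to magnetic beads and enrich the peptides overnight at 4°C. Set up a parallel enrichment for an unmodified 4EBP1 peptide.
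5. Use successive washes of PBS, 10 mM ammonium bicarbonate and water. Put buffered 1 M KCl first if nonspecific binding is troublesome.
6. Make small spots on a MALDI target by eluting with CHCA in 50% acetonitrile, 0.4% trifluoroacetic acid. Establish identity by reflector mode or MS/MS before collecting linear-mode data.
7. Find each heavy partner, 8 Da higher per lysine and 10 Da per arginine. Compute heavy/light independently for the single and double forms, dividing each by the total-protein ratio.

Include reversed labels, repeat enrichments and a phospho-S6K blot for pathway inhibition. Missed-cleavage peptides should tell the same story. These ratios give neither occupancy nor the position of a single phosphate.

Base your decision on the comparison of each form between lines. If the double form falls equally in both, the flat band is a poor reason to screen.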